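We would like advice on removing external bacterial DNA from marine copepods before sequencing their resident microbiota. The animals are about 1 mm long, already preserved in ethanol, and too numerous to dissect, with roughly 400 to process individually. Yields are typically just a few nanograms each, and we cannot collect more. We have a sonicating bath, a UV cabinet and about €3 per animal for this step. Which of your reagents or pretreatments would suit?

I don't supply reagents, but I'd use a brief dip in dilute sodium hypochlorite, which destroys surface DNA and costs pennies. Ethanol-preserved animals may let bleach in, so pilot it first.

Try six animals each with washing alone, 0.01% and 0.1% available chlorine:

- Rinse each animal three times in sterile PBS with 0.05% Tween 20. Individual 100 µm mesh baskets in multiwell plates make transfers quick.
- Dip in freshly diluted bleach for 60 seconds.
- Quench in 1% sodium thiosulfate for a minute, rinse twice in DNA-free water and transfer straight into lysis buffer.

Soak the pilot animals beforehand in an ethanol-fixed, non-marine bacterium, then measure that marker, total 16S and a copepod gene by qPCR. Choose the mildest treatment that removes about 99% of the marker without reducing host DNA, your proxy for internal damage. Sequence the wash-only animals too. A taxon that drops after bleaching could be external or a resident whose DNA was damaged, so report its location as unresolved unless you check by FISH.

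If both doses do damage, use washing alone and accept that some attached bacteria remain. DNase I (30 minutes at 37°C, then inactivated) is an affordable addition, but mainly removes free DNA. Skip sonication, which can rupture the animals, and PMA, which also enters ethanol-killed residents. UV misses crevices, so keep it for plasticware.

At these yields, reagent contamination matters just as much. Elute in 15 to 20 µl using low-bind tubes, and sequence extraction blanks and final rinses with every batch.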